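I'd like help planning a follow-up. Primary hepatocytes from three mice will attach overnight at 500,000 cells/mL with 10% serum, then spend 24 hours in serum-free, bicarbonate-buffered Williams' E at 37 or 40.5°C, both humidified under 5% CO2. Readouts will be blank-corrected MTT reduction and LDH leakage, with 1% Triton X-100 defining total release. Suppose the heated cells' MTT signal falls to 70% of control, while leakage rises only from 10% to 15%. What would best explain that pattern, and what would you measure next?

Let's put both readouts on one scale. Leakage rising from 10% to 15% takes the intact fraction from about 90% to 85%, so membrane rupture alone predicts an MTT signal near 94% of control. We see 70%, which leaves roughly a quarter less reduction per surviving cell.

Could we simply have fewer cells? Adult hepatocytes barely divide in serum-free medium without mitogens, so slowed proliferation can't supply that gap. Detachment could contribute, but we would need to lose a quarter of the cells with their membranes intact, and detached hepatocytes tend to die and leak.

Could heat destroy released LDH and hide death? To explain the MTT result, true leakage would have to be about 37%, with well over half the released activity disappearing. Some decay is plausible, but that much extra from 3.5°C is unlikely. Warming also shifts the bicarbonate buffer, though only by a few hundredths of a pH unit, which is too little to matter.

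So our best reading is reduced reducing capacity in mostly intact hepatocytes, with a little extra death. MTT reflects NAD(P)H supply and reductases throughout the cell, so we can't yet blame mitochondria specifically. Next we would count attached live cells with Hoechst and propidium iodide, and measure ATP per cell in sister wells. We would then measure basal and maximal oxygen consumption and TMRM signal, assaying both groups at 37°C. We expect nearly preserved cell numbers. Lower respiration and membrane potential would point to mitochondria, while normal values would send us towards NAD(P)H supply.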